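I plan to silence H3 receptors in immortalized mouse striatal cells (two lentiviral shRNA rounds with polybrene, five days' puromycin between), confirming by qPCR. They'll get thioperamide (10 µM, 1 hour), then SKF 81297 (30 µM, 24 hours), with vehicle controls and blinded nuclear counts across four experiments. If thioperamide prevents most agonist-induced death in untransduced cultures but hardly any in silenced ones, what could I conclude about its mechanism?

Thioperamide binds H3 receptors at roughly 5 nM, so 10 µM is about 2,000-fold higher, giving near-complete occupancy within minutes. A millilitre holds 10 nmol, against femtomoles of receptor, so depletion is negligible. This dose could also reach H4 receptors and cytochromes P450, but protection through those should survive H3 silencing.

Receptor protein could outlast its message. However, with a half-life of roughly a day or less, a week of silencing allows ample turnover. A knockdown of perhaps 70–90% leaves some receptor, but that would preserve protection, so it cannot explain its loss.

Transduction and selection could also alter the cells. They would have to abolish rescue while leaving agonist killing intact, which is less likely than an H3 effect. A non-targeting shRNA culture handled identically would check this.

Provided qPCR confirms knockdown and the agonist alone kills comparably in both cultures, the result would support protection that requires H3 receptors. Because removing the receptor would not itself have protected the cells, it would also suggest that the drug-bound receptor restrains the death signal, rather than the drug merely switching off H3 activity. That fits D1–H3 cross-antagonism, but does not demonstrate a physical heteromer.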